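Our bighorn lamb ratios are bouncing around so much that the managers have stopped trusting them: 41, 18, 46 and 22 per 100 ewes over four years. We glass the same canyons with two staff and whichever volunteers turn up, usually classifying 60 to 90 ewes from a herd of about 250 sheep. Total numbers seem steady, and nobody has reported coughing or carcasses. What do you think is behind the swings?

My best bet is which ewes you happen to find. Mothers gather in nursery bands apart from barren ewes, so hitting or missing one band can transform the ratio. At your sample size, uncertainty is roughly 10 to 15 lambs per 100 either way, even before that clumping.

1. Check for uneven sampling first by recalculating each year with one group dropped at a time. If the ratio shifts by ten points, a single band is driving it. Next season, cover both lambing cliffs and gentler ground three times within a fixed fortnight, recording each group separately.

2. Some variation is probably real, since weather and predation can halve lamb numbers while adult survival keeps totals steady. If so, the 41 and 46 years should have been followed by more yearlings.

3. Shifting dates or observers could add to it. Fewer lambs are alive later in the season, but the ratio can still rise if mothers become easier to find, so check whether the high and low years differ in date either way. Yearlings counted as ewes depress the ratio after a good year. Have staff confirm every classification.

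If the three repeats agree, trust the figure, and investigate lamb losses in poor years, including pneumonia, which is easily missed. If they disagree, pool them, and consider collaring 10 to 15 ewes to locate missing bands. Meanwhile, give managers the four-year average of about 32.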